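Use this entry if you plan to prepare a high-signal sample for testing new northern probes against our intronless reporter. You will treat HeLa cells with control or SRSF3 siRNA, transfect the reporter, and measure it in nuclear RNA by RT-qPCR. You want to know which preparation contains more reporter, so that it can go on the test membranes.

1. Confirm the knockdown with the usual SRSF3 and tubulin blot. SRSF3 depletion in HeLa also lowers the decay adaptor NEXT (RBM7, ZCCHC8 and MTR4), which matters when claiming that SRSF3 directly targets an RNA. Probe testing depends only on how much RNA is present, so this blot is enough.
2. Normalize reporter RNA to GAPDH and then to control siRNA, to compare the preparations on the same scale.
3. Use the richer preparation for your membranes, since the probe detects the reporter whatever made it accumulate.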